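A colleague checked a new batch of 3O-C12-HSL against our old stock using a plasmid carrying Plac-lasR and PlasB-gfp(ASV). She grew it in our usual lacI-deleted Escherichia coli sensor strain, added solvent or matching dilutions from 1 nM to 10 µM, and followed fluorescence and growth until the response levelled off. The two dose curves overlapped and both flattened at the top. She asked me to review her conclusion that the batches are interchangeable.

Her conclusion stands. This plasmid calls for caution when it is the only source of receptor in Pseudomonas aeruginosa, where Plac-lasR can provide no detectable LasR activity. There, one uses a ΔlasI host that retains chromosomal lasR until complementation has been shown. GFP(ASV) can also linger in that species, with a half-life of roughly six hours, which delays both the plateau and the reset. Those cautions rest on limited evidence and vary between labs, so anyone changing hosts should run a time course with and without signal.

Her cells are E. coli, in which the lac promoter works, and their response to dose shows that the receptor is present. She has no reason to change strains.

Sensitivity varies enough between setups that 1 µM cannot be assumed to saturate, but her series extended to 10 µM and reached a plateau. She also waited for the response to settle. She should subtract the solvent background, fit both curves and record the ratio of their midpoints with its uncertainty, as usual. The new batch can go into use.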